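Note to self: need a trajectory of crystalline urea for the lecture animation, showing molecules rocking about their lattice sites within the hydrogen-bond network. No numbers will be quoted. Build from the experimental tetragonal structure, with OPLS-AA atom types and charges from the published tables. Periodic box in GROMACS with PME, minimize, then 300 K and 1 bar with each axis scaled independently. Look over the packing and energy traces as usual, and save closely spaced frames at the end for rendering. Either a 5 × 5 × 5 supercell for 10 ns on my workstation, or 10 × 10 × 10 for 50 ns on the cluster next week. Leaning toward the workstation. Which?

Urea's tetragonal cell measures about 0.56 by 0.56 by 0.47 nm and contains two molecules. Five repeats in each direction give 250 molecules, or 2,000 atoms, in a box roughly 2.8 by 2.8 by 2.35 nm. The cluster option has eight times as many atoms and runs five times as long, so it costs about forty times as much, in addition to the wait.

Equal repeat counts do not give equal box lengths, and the short c direction sets the cutoff limit. Half that edge is about 1.17 nm, which accommodates an ordinary 1.0 nm OPLS-AA cutoff with a modest neighbor-list buffer. PME handles the longer-range electrostatics. GROMACS stops with an explicit error if the box is too short, so this cannot silently spoil the animation. The crystal also responds differently to stress along and across c, which independent axis scaling already allows.

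Parameters developed for liquids and solutions need not reproduce a crystal exactly, so some lattice distortion is a risk. A shift of a few percent would be invisible to an audience, however, and no numbers will be quoted. A rearrangement large enough to misrepresent the hydrogen-bond network would show in the packing inspection already planned. The larger run would use the same parameters and would offer no cure for their shortcomings.

The motions themselves span different scales. Long-wavelength vibrations and rare defects benefit from large boxes and long runs, but rocking about a lattice site is local and takes a fraction of a picosecond to about a picosecond. Ten nanoseconds leaves ample time for the box to settle and covers thousands of such oscillations. The closely spaced final frames will capture the motion, and 250 molecules provide plenty of complete hydrogen-bonded neighborhoods to show.

Nothing the lecture needs depends on the extra size or duration. Run the 5 × 5 × 5 supercell for 10 ns on the workstation.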